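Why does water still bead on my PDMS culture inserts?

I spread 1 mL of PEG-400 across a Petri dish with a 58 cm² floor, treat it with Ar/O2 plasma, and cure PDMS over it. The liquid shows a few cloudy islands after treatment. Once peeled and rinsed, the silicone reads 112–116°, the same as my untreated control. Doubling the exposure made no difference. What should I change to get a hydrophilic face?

Use about a sixth as much PEG. Yours is roughly 170 μm deep, and you need 20–30 μm. Beyond about 50 μm, the skin stays incomplete or fails during casting, probably because its wrinkles cannot reach the floor for support. That mechanism is unconfirmed, but depth is the thing to fix before exposure.

So little liquid is hard to spread, so get there by draining. Activate an empty dish with Ar/O2, weigh it, and flood it with about 6 g of PEG. Prop it mouth downward at about 35° under vacuum for an hour, then weigh again. You want 0.13–0.20 g left. In general, depth in μm equals 10,000 × grams remaining/(1.123 × floor area in cm²), although liquid on the walls inflates the answer. Adjust the time until the mass is right, then run the plasma.

Pour PDMS only when the skin is matte and closed. Cloudy islands call for longer draining next time. If wetting is still patchy at the correct depth, switch to about 200 nm of ethylene plasma polymer between two argon treatments.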